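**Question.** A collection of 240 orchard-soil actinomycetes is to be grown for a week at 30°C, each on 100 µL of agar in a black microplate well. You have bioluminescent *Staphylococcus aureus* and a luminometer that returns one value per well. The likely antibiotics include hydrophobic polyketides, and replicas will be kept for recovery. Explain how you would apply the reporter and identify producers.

**Model answer.** One number will represent a whole population, so the agent must get to all of it. Any fraction left unexposed makes complete inhibition look partial. Biochemists meet this when a reagent aimed at the inner face of a transporter seems only to weaken binding, because too little crosses the cell membrane.

Setting the reporter in agar could create such a fraction. Cells at the wall can survive over a strong producer, apparently because hydrophobic antibiotics travel poorly through the gel. Even a hundredth of the original light is well above background, so the isolate would be rejected.

The reporter should therefore go on in broth. Grow it to an OD600 of 0.4, adjust to 5 × 10⁷ CFU/mL, dilute 1:100 in nutrient broth and dispense 100 µL per well. Keep plates humid at 30°C, reading at 24 hours and again at 48 for slow producers. Competition makes partial dimming unreliable, so require a fall to background, defined as the mean of reporter-free wells plus four standard deviations.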